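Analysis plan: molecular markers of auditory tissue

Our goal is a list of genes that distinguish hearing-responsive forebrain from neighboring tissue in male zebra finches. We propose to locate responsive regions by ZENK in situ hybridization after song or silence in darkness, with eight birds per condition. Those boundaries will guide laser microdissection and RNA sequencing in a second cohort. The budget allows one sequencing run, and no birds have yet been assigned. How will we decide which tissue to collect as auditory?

The dissection boundaries will come from awake, still listeners compared with still controls. Playback can cause hopping without any light, and hopping induces ZENK around the anterior song nuclei and lateral to HVC and RA. Boundaries drawn from all birds could put movement tissue into the auditory samples, and sequencing would not correct that error.

We will first film about eight birds through matched 30-minute periods of silence and our stimulus, counting movements blind. If song changes movement, we will enroll about 8/p listeners, where p is the fraction staying still, and size the control group by its own still fraction. Losses can reach half or more, although that estimate rests on a passing observation in a single setup. If the two periods produce equal movement, we will match or adjust for it.

Mapping sessions will fall within normal waking hours. Each bird will spend 2–3 hours settling in the dark, followed by 30 minutes of song or silence, also in the dark. Both conditions will be filmed under infrared.

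Behavior will be scored before anyone sees a section. As no numerical definition of stillness is established, we will fix one in advance for both conditions. We will then compare regional ZENK mRNA between the still groups and report movers separately, acknowledging that still birds may be less responsive.

We will not apply a blanket mask to movement areas, since parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both hearing and movement. These will be collected in separate tubes.

Any region elevated only in movers will remain unclassified until we add birds that spend 30 minutes in a wheel turning at about 20 rpm, in darkness without playback. Unless those birds are deafened, wheel and hopping sounds will activate their auditory areas too.

Only tissue in which still listeners exceed still controls will be sequenced as auditory.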